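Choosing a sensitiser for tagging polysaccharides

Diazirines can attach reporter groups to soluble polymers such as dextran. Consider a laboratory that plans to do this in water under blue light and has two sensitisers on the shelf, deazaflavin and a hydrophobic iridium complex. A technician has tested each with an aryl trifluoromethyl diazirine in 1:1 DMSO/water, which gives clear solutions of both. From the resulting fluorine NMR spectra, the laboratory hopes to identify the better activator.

A common solvent gives a useful ranking only if it treats the candidates much as the final medium will. DMSO fails this requirement. Photoexcited deazaflavin converts it to dimethyl sulfone and is itself lost more rapidly, so complete activation can take several times longer than in buffer. The essential precaution is to assay deazaflavin in aqueous buffer, with no DMSO beyond that delivered by the stocks.

Place 980 µL of phosphate-buffered saline, pH 7.4, in a vial. From DMSO stocks, add 10 µL of 10 mM diazirine and then 10 µL of 1 mM deazaflavin. Set up the iridium complex likewise, but in 1:1 DMSO/water. Where practical, examine each sensitiser in the other medium too, relying chiefly on conditions that resemble the application. If one solvent must serve for both, choose buffer and substitute a water-soluble iridium analogue.

Seal the vials and bubble argon through them for 10 minutes, because oxygen drains the triplet state and yields damaging singlet oxygen. Reserve dark controls and irradiate the rest at 450 nm for 1, 2, 5 or 15 minutes. The short exposures distinguish sensitisers that both eventually finish.

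Next, add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. The standard, diazirine and alcohol product appear near −61.4, −64.2 and −76.6 ppm respectively. Divide the diazirine integral by that of the standard to obtain R, or R₀ for the dark control. Percentage conversion equals 100 × (1 − R/R₀).

A stalled reaction should prompt a search for sensitiser loss. Compare absorption spectra taken before and after illumination, and inspect the ¹H spectrum near 3.1 ppm for dimethyl sulfone. Finally, confirm the selection on dextran in aerated buffer, since consuming diazirine does not guarantee attachment.

The solvent effect rests on sparse data. Carryover of 2% is acceptable, but intermediate DMSO levels and other oxidising sensitisers should each be checked against a buffer run.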